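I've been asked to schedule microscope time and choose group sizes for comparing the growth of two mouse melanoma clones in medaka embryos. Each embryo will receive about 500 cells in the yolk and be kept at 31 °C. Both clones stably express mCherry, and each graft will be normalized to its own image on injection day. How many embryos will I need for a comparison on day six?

Uneven injection is the obvious worry, but normalizing each graft to itself largely handles that. What bothers me more is asking one distant reading to represent everything before it. When an early effect fades or is undone, the endpoint blends two phases, and replication only measures the blend more precisely. Rapamycin can slow seedling roots for a day or two and then stop working, possibly by precipitating, so final root lengths understate differences between plant lines.

My clones could be blurred together like those lines. In zebrafish yolk at this temperature, B16 melanoma can gain about 70% over three days and then drop sharply. Dexamethasone prevents the drop, which suggests host immunity. If medaka do something similar, I'd underestimate growth and might mistake the better survivor for the faster grower.

I can't borrow that timetable, since even zebrafish labs get mixed results. Yolk grafts may rise, hold level or decline despite growing well elsewhere. So I'll first book daily sessions through day six, piloting both clones in yolk and a second site at 31 °C. If there is a peak, I'll fix that day and size the groups from the variation in peak/start, treating final/peak as a separate outcome. Without one, I'll size them from final/start.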